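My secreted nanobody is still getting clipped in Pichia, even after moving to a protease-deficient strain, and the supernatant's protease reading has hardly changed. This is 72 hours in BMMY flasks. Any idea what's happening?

Most likely, the responsible protease isn't one your strain lacks. Strains such as SMD1168 and SMD1163 remove vacuolar proteases but retain yapsins and Kex2. A general supernatant assay can also miss the relevant enzyme, so judge progress by intact nanobody.

Incubate purified nanobody overnight at 30°C in cell-free spent medium, with boiled medium as a control. Further clipping in the unboiled sample implicates the medium, while no change points to cleavage during secretion or at the cell surface.

- If it happens in the medium, induce at 20 to 22°C, harvest at 24 to 48 hours and add 1% casamino acids. Compare pH 5, 6 and 7, and use 0.5% methanol daily with good aeration to limit lysis. Purify promptly and cold with 1 mM PMSF.
- If it happens during secretion, get an intact mass to locate the cut. Cleavage after lysine or arginine, especially a pair, suggests Kex2 or yapsins. Mutate the site and recheck binding, or try a yps1 knockout.
- If only the tag or linker is lost, shorten or remove it. This is common with myc-His tails, so compare Coomassie with an anti-tag blot.

I'd start with the cooler induction and casamino acids, sampling daily. If clipping persists, most nanobodies also express well in the E. coli periplasm.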